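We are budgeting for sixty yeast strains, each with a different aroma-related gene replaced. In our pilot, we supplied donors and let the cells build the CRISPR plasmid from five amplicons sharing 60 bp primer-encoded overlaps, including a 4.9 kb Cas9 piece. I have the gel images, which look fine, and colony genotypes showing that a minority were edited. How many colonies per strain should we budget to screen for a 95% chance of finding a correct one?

Use n = ln(0.05)/ln(1 − p), rounded up, where p is the edited fraction. But your pilot may give a needlessly low p. Correctly sized long amplicons sometimes lack their terminal overlaps, allowing colonies to arise from plasmids without Cas9. Settle that before paying for sixty screens.

1. Try amplifying a dilution of each purified piece with primers covering just its outermost 20 or so bases. The cloning primers would regenerate lost ends. Add a template-free tube and an assembled plasmid, if available.
2. Where the plasmid works but a piece does not, prepare that piece afresh with another polymerase, such as PrimeSTAR GXL, and recheck it. Complete ends justify somewhat lower accuracy.
3. Repeat the pilot at several genes with about 50 fmol of each plasmid piece and 500–1000 ng of each donor.
4. Budget from the lower values of p, because loci differ and unedited colonies will persist.

The benefit of switching enzymes is not broadly established, so count on savings only after you have measured them.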